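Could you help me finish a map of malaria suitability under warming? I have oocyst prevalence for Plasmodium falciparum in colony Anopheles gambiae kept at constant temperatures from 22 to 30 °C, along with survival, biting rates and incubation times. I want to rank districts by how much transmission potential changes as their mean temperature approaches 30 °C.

The usual model treats oocyst prevalence as eventual infectiousness, which misses heat losses after establishment. Conversion from oocyst-positive to gland-positive is nearly complete at moderate temperatures but collapses above 28 °C. At 30 °C, you would overstate infectiousness roughly sevenfold.

Before ranking districts, multiply oocyst prevalence by a separate, temperature-matched conversion probability, propagating both uncertainties. Keep incubation and survival as their own terms. The hot-end evidence is thin and comes from constant laboratory conditions, so measure conversion under local temperature cycles by dividing plateau gland prevalence by oocyst prevalence.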